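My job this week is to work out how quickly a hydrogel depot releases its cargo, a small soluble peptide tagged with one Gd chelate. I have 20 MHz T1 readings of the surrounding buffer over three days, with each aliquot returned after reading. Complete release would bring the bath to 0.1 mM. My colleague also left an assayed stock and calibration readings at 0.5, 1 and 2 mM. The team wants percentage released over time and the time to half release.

Every percentage will come from dividing a rate change by a relaxivity, so I need the relaxivity that applies in the bath. The standards are at least five times stronger than the bath can ever be. That bothers me, because even soluble peptides can stick together at millimolar levels, slowing the chelate's rotation and raising r1. If the calibration slope were double the dilute value, an empty gel would appear to have released only half its load. Three collinear standards would give me little warning.

First, I will make fresh standards in the release buffer at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and, if soluble, 2.5 mM Gd. I will read them at the same field and temperature as the aliquots.

Second, I will prepare the blank and the lowest standards in triplicate. Down there I am looking for roughly 0.1 s⁻¹ on top of about 0.4 s⁻¹, and a slightly wrong blank would bend my results in proportion to 1/c.

Third, I will compute (1/T1 − 1/T1 of buffer)/c for each standard and view those relaxivities, with error bars, on a logarithmic concentration axis.

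If they are level, I can use one slope. If they climb, I will use the low plateau, provided it covers the bath's range. Should r1 vary within that range, I will interpolate concentration directly from the measured curve of excess rate against c. Without a plateau, my lowest reliable r1 is probably a ceiling for anything weaker, so I will mark the earliest release values as likely underestimates.

Finally, I will convert each reading to concentration, calculate percentage released as 100 × c/(0.1 mM), and interpolate the time at which the bath reaches 0.05 mM. My report will say which relaxivity I used and at what concentrations it holds.

I don't know that this peptide associates. The evidence concerns only a few conjugates and rests on relaxation data. The new standards will show whether r1 shifts here, and an elemental Gd assay of the final bath will check my endpoint independently.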